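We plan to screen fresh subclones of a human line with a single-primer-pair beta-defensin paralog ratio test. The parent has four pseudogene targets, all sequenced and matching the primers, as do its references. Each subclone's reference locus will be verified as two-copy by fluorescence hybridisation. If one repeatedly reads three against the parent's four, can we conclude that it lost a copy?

A gained reference chromosome could lower the ratio, but your hybridisation covers that.

Inferring loss from one recognition step can mislead, because unrecognised molecules look absent. In Capture-SELEX, RNAs that bury their docking sequence miss the capture strand and wash away, however useful they are. In ratio tests, a primer-site variant similarly turns four copies into a reproducible three, so a stranger's result would need independent confirmation.

That requires a mismatched copy, though, and your parent has none. A new mutation in those few bases during subcloning is a negligible prospect. Yes, conclude that the subclone lost one copy of the target. Run it beside the parent as usual, and report the change from four to three.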